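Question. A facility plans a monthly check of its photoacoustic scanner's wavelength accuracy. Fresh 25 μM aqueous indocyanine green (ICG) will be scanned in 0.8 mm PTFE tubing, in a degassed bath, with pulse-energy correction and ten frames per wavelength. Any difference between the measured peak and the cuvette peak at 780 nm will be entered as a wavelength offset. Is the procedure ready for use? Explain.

Model answer. The procedure assumes that a dilute substance is the same in two containers, although one has far more surface for its volume. Surfaces hold molecules by many feeble contacts, and those held may behave unlike the rest. In force assays, for example, some protein-coated beads grip a filament once and never again, probably because protein that was merely stuck to the bead pulls off.

The unintended population here is ICG adsorbed to PTFE. It appears to aggregate there, and is known to give more nearly equal bands and a peak near 800 nm. The facility would therefore put an error of roughly 20 nm into a sound instrument.

The procedure is not ready until it can distinguish a container effect from a scanner fault. Prepare copper and nickel sulfate to match the dye's peak absorbance, record their cuvette spectra, and scan them with the dye and water in identical tubes. Inspect the cross-sections, since a dye ring beside filled sulfate discs indicates adsorption. Take each whole tube's background-subtracted signal and multiply it, at each wavelength, by copper's absorbance divided by copper's signal. Copper now matches by construction, so judge the scanner on nickel. If nickel agrees with its cuvette spectrum, enter no offset, wherever ICG peaks.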